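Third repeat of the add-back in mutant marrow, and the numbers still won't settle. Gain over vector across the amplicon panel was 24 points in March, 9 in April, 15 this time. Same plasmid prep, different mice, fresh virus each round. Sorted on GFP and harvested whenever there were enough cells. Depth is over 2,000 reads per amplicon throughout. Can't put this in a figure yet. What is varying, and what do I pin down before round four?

My best bet is harvest time. Methylation accumulates over days to weeks after add-back, and harvesting whenever there were enough cells let that interval float. Longer culture could also shrink the gain if silenced or low-expressing cells take over. First I'll pull the transduction, sort and harvest dates and line them up against 24, 9 and 15, though three points can only be suggestive.

Timing may move the control too. Marrow that retains DNMT3A activity, such as R878H/+ or Dnmt3b-null, can partly remethylate with vector alone, probably because cytokine culture keeps DNMT3A high. Dnmt3a-null controls should barely move. I'll compare absolute methylation in the three vector arms to see whether April's small gain reflects a higher baseline.

Next is dose. Fresh virus means a different titre each round, and GFP-positive covers a wide range of expression. The old flow files will give me percent positive, brightness relative to negatives and any purity checks. If March was brightest, dose moves to the top.

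Third is the marrow itself, through donor age or differentiation in culture.

Read depth isn't limiting, but 2,000 reads could come from a few dozen converted molecules. Before using more mice, I'll reconvert leftover DNA from all three rounds together, in duplicate, with equal inputs of ideally 50 ng or more. If duplicates disagree or the spread collapses, the assay needs fixing first.

For round four, I'll make one batch of each virus, freeze single-use aliquots and titre a thawed one, aiming for a matched 20 to 30% transduction. I'll sort on day 3 with a fixed, bead-referenced gate and harvest both arms on day 14, with a day 7 sample for kinetics and an uncultured sample to show any drift in the control. Low cell numbers get solved by starting with more marrow. At harvest I'll record GFP, cell counts and Kit/CD11b staining, and save a pellet for a blot.

I'll run three age- and sex-matched donors separately, each split between vector and add-back, with wild type alongside. The figure can then show paired gains per mouse. All three rounds went in the same direction, so if the spread survives these controls, I'll report it as variation between donors.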